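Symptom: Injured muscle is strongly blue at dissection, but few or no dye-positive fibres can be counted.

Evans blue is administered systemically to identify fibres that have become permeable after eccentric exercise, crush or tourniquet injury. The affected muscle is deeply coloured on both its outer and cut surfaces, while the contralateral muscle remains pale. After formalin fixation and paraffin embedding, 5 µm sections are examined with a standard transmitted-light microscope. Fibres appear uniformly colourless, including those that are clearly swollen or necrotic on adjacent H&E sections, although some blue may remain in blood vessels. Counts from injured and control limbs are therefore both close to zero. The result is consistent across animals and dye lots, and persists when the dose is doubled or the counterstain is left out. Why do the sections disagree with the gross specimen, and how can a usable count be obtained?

The sections most likely contain too little dye to see by transmitted light. The gross colour comes from millimetres of tissue, including dye in interstitial oedema, whereas a 5 µm slice of fibre absorbs very little. Fixation and paraffin processing also remove some dye. Count by fluorescence in frozen sections instead.

Give 1% Evans blue at 10 µl/g intraperitoneally in mice, about 16 to 24 hours before collection. Freeze unfixed muscle in isopentane cooled with liquid nitrogen and cut 8 to 10 µm transverse sections. Fix briefly in cold acetone and minimise aqueous washes, which leach dye. Permeable fibres appear bright with a Texas Red or Cy5 filter.

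Outline fibres with green-labelled wheat germ agglutinin or laminin staining to distinguish intracellular from interstitial signal. Keep exposure constant, set the threshold using contralateral muscle, and check autofluorescence in injured muscle without dye. Report the percentage of positive fibres across whole sections at several levels, since damage is patchy.

For existing material, first examine a dewaxed, unstained section by fluorescence, as enough dye may remain. Avoid H&E slides because eosin fluoresces. If the signal is weak, immunostain for albumin or endogenous IgG, which enter the same permeable fibres and survive processing.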